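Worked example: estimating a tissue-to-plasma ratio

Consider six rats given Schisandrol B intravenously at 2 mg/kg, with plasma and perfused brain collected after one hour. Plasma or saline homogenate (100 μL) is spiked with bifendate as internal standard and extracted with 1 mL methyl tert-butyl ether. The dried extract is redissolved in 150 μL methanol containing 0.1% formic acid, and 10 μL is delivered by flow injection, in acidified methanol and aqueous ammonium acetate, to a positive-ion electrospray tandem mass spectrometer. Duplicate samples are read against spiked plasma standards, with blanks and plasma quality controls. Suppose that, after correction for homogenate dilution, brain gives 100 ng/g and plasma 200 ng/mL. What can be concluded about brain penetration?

Dividing the concentrations gives 0.5 mL/g, provided that the analyte-to-bifendate response is the same in brain and plasma extracts. Flow injection has no column, so everything extracted enters the spray together. Tandem mass selection cannot repair competition that occurs during ionisation.

Roughly, brain contains 50 mg of phospholipid per gram and plasma 1–2 mg/mL. Assuming a 20% homogenate, the brain aliquot holds about 1 mg, against 0.1–0.2 mg for plasma and only a few nanograms of drug in the brain sample. Methyl tert-butyl ether extracts lipids, and even 10% recovery would leave nearly 1 mM phospholipid in the redissolved brain extract. Electrospray competition commonly begins around tens of micromolar, so substantial, unequal suppression is likely despite dilution in the carrier.

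Bifendate corrects this only if it is suppressed proportionately. As a structurally different compound, it need not be, and a twofold mismatch is credible, spanning true ratios of 0.25 to 1. Plasma quality controls would still pass because they share the calibrators' matrix. Residual blood is minor by comparison, since a vascular volume of a few percent, further reduced by perfusion, cannot explain the signal.

Schisandrol B therefore probably enters brain, provided blank brain gives no signal, but 0.5 is not a reliable ratio. Underestimation is plausible, although stronger suppression of bifendate would inflate it. The samples should be remeasured against spiked brain homogenate standards, preferably with chromatography and an isotope-labelled internal standard. The result would then describe total drug distribution at one hour.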